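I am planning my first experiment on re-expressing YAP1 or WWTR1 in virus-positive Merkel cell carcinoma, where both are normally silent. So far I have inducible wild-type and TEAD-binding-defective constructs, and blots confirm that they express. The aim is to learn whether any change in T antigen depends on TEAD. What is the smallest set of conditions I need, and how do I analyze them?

You need six conditions for one protein: wild-type, mutant and GFP in the same vector, each induced and uninduced.

It is tempting to skip GFP and let the mutant stand for no effect. However, these mutants can drive T antigen upward, whereas the wild-type proteins cut its transcripts roughly in half. Dividing one by the other then makes repression look stronger than it is and hides what the mutant does. Few cell lines have been examined, so establish the size of the increase in yours.

Harvest RNA near day 3, before viability declines, and protein near day 6. Verify that CCN1 responds only to wild-type. Express each line's T antigen response as log2(induced/uninduced), subtract the GFP response, and present the two corrected responses separately. Use two-sided tests, since either could go up or down.

Repression is likely to depend on TEAD if wild-type goes down while the mutant stays level or climbs. If they shift together by similar amounts, consider a TEAD-independent mechanism or stress from overexpression.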